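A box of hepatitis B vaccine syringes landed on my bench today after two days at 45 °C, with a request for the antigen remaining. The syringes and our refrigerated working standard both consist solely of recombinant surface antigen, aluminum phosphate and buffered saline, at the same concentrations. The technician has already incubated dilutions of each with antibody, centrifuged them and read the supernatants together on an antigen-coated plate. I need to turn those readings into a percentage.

Before using the working standard, I ask whether anything in these supernatants could change the plate's response. That happens when a sample contains a soluble additive such as thimerosal, which survives the spin and can reduce the maximum signal and change the slope. A standard lacking the additive would then have the wrong shape, and I would need a separate unstressed control containing it.

Here there is no preservative, and the syringes have the same ingredients as the standard. The working standard is already the right comparator, so I will do the routine calculation.

I will fit its optical densities to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration. Keeping those plateaus and that slope, I will estimate only EC50 for each syringe. The answer is 100 × standard EC50/syringe EC50.

As always, I will look at how well the points follow the fitted shape, and confirm that known dilutions recover at 80–120% with relative standard deviations no greater than 20%. I have no extra reference to prepare.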